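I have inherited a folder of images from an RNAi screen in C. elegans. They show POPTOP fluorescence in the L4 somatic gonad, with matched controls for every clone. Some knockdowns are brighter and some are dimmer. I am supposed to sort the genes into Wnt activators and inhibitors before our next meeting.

I can't sort them from these images. Here POPTOP can climb with nuclear POP-1, and losing the activator LIT-1 roughly doubles or triples it. My columns will therefore be "raises reporter" and "lowers reporter." For each hit, I need gonadal GFP::POP-1 images and seam cell counts after maternal RNAi. Extra nuclear POP-1 with fewer than the normal 16 cells per side would suggest that a bright hit actually promotes signaling. Anything uncorroborated stays unclassified. Other labs' results are mixed, so I'll first see which way a lit-1 mutant moves our signal.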